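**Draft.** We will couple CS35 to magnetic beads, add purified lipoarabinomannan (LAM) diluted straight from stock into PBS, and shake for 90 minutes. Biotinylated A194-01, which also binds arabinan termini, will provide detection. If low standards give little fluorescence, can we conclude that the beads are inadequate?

**Comments.** Capture assumes an exposed handle, and molecules with covered handles escape even good supports. Some histidine-tagged proteins run through nickel purification columns, possibly because their tags are buried.

Here the handles are termini, many bearing succinate esters, so you might discard sound beads. In plate sandwiches, deacylation cuts the saturating concentration about 8- to 10-fold, probably by freeing termini. Losing the lipid anchor harms adsorption to plastic, but brings no net penalty with antibody capture. Check whether beads benefit too:

1. Incubate one portion in 0.25 N NaOH at 37 °C, starting with two hours, then neutralise.
2. Give another premixed acid and base.
3. Desalt both and match recovered carbohydrate.
4. Titrate both on the beads and compare half-maximal concentrations.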